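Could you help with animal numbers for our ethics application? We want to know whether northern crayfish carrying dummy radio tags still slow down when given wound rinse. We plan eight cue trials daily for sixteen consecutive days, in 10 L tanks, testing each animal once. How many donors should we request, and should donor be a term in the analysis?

Habituation would be most reviewers' first objection, but each animal is tested only once.

Both answers depend on whether a short-lived stimulus can be banked. People tend to underestimate this, forgetting that a detector may need very little of an abundant signal. Protein chemists, for instance, can identify a supposedly fragile ubiquitin linkage after boiling and digestion, because some of it remains. Assume that nothing in your rinse survives freezing, and you'll request sixteen donors whose effects can't be separated from day.

Request three, including both sexes. Their rinse can remain effective for roughly a month at −20°C, for reasons unknown. Pool 100 mL from each, filter, and freeze daily aliquots at once. Diluted tenfold after thawing, that provides 150 doses of 20 mL against your 128, with no donor term needed. Reports from other labs conflict, so verify the batch against water beforehand, and spread water controls across the sixteen days to catch fading.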